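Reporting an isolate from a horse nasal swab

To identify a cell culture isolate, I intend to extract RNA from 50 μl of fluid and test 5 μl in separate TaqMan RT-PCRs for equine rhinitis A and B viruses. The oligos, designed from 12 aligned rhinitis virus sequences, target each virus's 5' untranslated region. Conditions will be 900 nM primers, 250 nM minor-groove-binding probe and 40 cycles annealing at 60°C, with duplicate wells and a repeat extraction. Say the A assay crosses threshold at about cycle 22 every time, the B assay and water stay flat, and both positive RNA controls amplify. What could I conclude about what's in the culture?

If this identification proved wrong despite clean controls, I would first ask whether the A assay had recognised another equine respiratory virus, since neither water nor positive RNA tests that. However, both primers and a mismatch-sensitive probe would have to bind within one short stretch at 60°C, efficiently enough to cross at cycle 22. That is very unlikely for influenza, herpesviruses or adenoviruses. The most relevant relative is rhinitis B, and even that belongs to a different genus.

The other blind spot is the B negative. Twelve sequences cannot cover all field diversity, so a divergent strain could be missed while the control amplifies. That would require both a mixed culture and badly placed mismatches, and it would leave the A result intact. Failed extraction or serious inhibition is also a poor explanation for the flat B wells, because the same extracts amplify well for A.

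You could conclude that the culture contains equine rhinitis A virus, with a strong signal that is reproducible across extractions. I would report it as "equine rhinitis A virus identified by real-time RT-PCR; equine rhinitis B virus RNA not detected."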